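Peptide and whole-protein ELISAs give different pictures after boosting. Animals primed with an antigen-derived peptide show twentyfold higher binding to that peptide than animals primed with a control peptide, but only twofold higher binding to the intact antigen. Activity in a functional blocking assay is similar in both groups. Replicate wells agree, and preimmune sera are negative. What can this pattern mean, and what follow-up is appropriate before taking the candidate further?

Most likely, priming has expanded antibodies that recognize the free peptide but bind the folded antigen poorly, because that segment is buried or shaped differently. Alternatively, they bind an exposed site irrelevant to function. Even the twofold gain could reflect antigen unfolding on the plate, so I would hold the candidate while testing your existing sera.

1. Preincubate sera with titrated soluble native antigen, denatured antigen, peptide or control peptide, then run both ELISAs. If peptide removes the twofold gain but native antigen cannot inhibit peptide binding, the extra antibodies probably recognize only unfolded protein.
2. Repeat the blocking assay as a full dilution series for each animal, with a known blocker. A single dilution can easily hide a twofold difference.
3. If the immunizing and coating peptides share a carrier or linker, retest without it, since antibodies to either can inflate the signal.
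4. If native binding is real, affinity-purify the peptide-specific antibodies and test their blocking directly.

A whole-protein gain that survives peptide competition could reflect improved T cell help for other epitopes, which you can follow up with a T cell recall assay. First confirm the gain against animals primed with adjuvant alone, since a control peptide can sometimes lower the response to the boost.

Advance the candidate if native binding and blocking improve reproducibly over both controls. Otherwise, try a conformationally constrained peptide or one from the functional surface.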